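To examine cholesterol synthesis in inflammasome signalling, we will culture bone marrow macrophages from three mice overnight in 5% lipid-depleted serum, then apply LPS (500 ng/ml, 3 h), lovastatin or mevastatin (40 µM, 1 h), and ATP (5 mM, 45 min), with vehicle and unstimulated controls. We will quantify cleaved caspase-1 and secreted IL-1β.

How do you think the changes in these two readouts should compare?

Your order of additions does much to tie these readouts together. They could diverge if the statins changed the supply of pro-IL-1β, but three hours of LPS will have built much of that pool before the drug arrives. ATP then activates caspase-1 within minutes, and that enzyme drives both IL-1β maturation and its release through gasdermin D pores. Forty-five minutes is enough for both.

The size of the effect is less certain. A dose of 40 µM is far above the nanomolar concentrations at which the active acid forms inhibit HMG-CoA reductase, although lactone stocks need hydrolysis first. An hour or two without synthesis should cost, roughly, no more than a few percent of total cholesterol. However, the endoplasmic reticulum holds only around one percent of the total, and overnight lipid depletion makes the cells more reliant on synthesis. That small pool could therefore shift quickly without much change in bulk cholesterol.

I also considered toxicity or other actions at this dose. To distort the comparison, the statins would have to kill or disable a sizeable fraction of cells within 105 minutes. Statin toxicity, and the inflammasome activation that follows loss of protein prenylation, generally take many hours to a day, because existing prenylated proteins must turn over. Neither is likely to dominate here, and LDH measured before ATP would check for early damage. A rapid off-target effect upstream of caspase-1 would still move both readouts together, although assigning the effect to cholesterol would need a soluble cholesterol add-back.

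I would expect cleaved caspase-1 and secreted IL-1β to change in parallel, most likely both falling relative to vehicle with either statin. Their percentage changes need not match, since blots are only semiquantitative. Measure caspase-1 in supernatant as well as lysate, because much of the cleaved enzyme leaves the cells after ATP.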